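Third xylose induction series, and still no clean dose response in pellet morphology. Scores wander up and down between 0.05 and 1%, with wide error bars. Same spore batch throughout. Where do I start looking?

Start by checking whether those xylose doses actually give different expression. My best bet is that they don't. Xylose-responsive promoters can be close to saturation at low concentrations, and the fungus consumes the inducer, so you may mostly be changing how long induction lasts and how much carbon is available. If the medium contains glucose, repression may flatten the response further, depending on the promoter.

Before growing anything, replot your three series as individual flask medians, coloured by run, with diameter, aspect ratio and solidity separate from any composite score. Whole runs shifting suggests a day effect, so compare within runs. Disagreement between replicate flasks points to culture conditions. A wide spread within each flask suggests mixed populations or inconsistent scoring, which you can separate by rescoring twenty images blind. If aspect ratio and solidity both fall with dose, they can cancel in a score such as morphology number, so judge them separately and check whether the rougher edges are patches of healthy outgrowth.

Then run 0, 0.005, 0.02, 0.05, 0.2 and 1% in triplicate, with the parent at zero and 1% to reveal effects of the sugar itself. Take samples for target gene RT-qPCR about four hours after induction and at harvest, and measure residual xylose. Equally high expression across doses means you need the lower range. Expression that fades as xylose disappears calls for feeding or an earlier harvest. If it is low throughout, try a less repressing carbon source and check the construct.

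If expression is graded but morphology isn't, look next at pellet formation. Much of it is decided while spores and germlings aggregate, so induce from inoculation and image at around 16 to 24 hours as well as at your endpoint. Use identical flasks filled to 20%, randomise shaker positions, and fix the starting pH and inoculum, typically a million spores per mL. Check germination too, because a single batch still ages and clumps.

If zero and full induction differ but the intermediate doses still wander, use a simple on/off comparison, or move to Tet-on if you need titration. If even those extremes look alike on each measurement despite clearly different expression, the gene probably has little effect on morphology under these conditions.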